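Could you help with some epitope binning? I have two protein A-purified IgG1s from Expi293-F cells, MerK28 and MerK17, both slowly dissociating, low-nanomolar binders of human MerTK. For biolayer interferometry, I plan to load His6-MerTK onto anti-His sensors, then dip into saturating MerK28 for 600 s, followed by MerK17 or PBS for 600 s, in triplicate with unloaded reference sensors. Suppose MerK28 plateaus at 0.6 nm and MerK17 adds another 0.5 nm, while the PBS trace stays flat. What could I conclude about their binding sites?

The telling detail is the size of the second response. MerK17 adds 0.5 nm after MerK28 has plateaued at 0.6 nm. Since the two IgGs have about the same mass, that suggests roughly comparable amounts of each are bound. MerK28 is saturating and the PBS trace is flat, so there should be far too few vacant or newly vacated sites to explain that gain. Simply exchanging one IgG for another would add almost no signal, and subtracting the unloaded references accounts for binding to the sensor itself.

You have only one order of addition, and binning can be asymmetric, so would reversing it change the conclusion? That matters most when the second antibody is blocked or gives an ambiguous partial signal, or when the first fails to saturate or falls off. None of those applies here. Even if prebound MerK17 hindered the arrival of MerK28, your experiment would still show that both can occupy MerTK together, so you don't need the reverse order to establish that.

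With consistent triplicates, you can conclude that MerK28 and MerK17 bind simultaneously to distinct, non-overlapping epitopes, and you can assign them to different bins. The result doesn't locate those epitopes or tell you how far apart they are, so they could lie on the same domain or on different ones. It does make the two a sensible candidate pair for a sandwich assay.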